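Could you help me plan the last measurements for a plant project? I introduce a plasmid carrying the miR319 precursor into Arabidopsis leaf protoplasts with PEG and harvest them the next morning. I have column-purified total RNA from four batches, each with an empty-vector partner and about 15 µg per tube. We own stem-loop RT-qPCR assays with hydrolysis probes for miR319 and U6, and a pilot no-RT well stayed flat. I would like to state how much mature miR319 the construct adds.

Your most important step is to digest the DNA before reverse transcription. Plasmid passes through total RNA columns, and stem-loop assays can detect the precursor it encodes, even with a probe. Because only the miR319 samples received that sequence, subtracting the empty vector will not correct the error. Your flat well does not settle the matter either, since most of the DNA signal appears only when reverse transcriptase is present.

1. For each sample, mix 5 µg RNA with 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor, and bring it to 20 µL with water. Prepare a twin without DNase.
2. Hold both at 37°C for an hour. Add EDTA to 5 mM to protect the RNA, heat at 75°C for 10 minutes, and put them on ice.
3. Requantify, dilute to 2 ng/µL, and use 5 µL in each 15 µL reverse transcription. Resist adding more, because inputs above about 20 ng can depress the value relative to U6.
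4. After qPCR, calculate ΔCt = Ct(miR319) − Ct(U6). The inflation from DNA is approximately 2^(ΔCt treated − ΔCt mock), so a two-cycle difference would mean a fourfold overestimate.
5. Take RNA-free plasmid through the entire procedure with and without DNase. Signal in the undigested tube shows that your assay is susceptible, and its loss in the digested tube confirms that the enzyme worked.
6. Using only digested samples, calculate 2^(ΔCt empty vector − ΔCt construct) for each batch, and report the geometric mean with its uncertainty.

The evidence for this interference covers only a few assays, and its size varies widely, so let your own paired tubes tell you how much it matters in protoplasts. If inflation is near one within replicate error, digestion is optional for this assay in this material.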